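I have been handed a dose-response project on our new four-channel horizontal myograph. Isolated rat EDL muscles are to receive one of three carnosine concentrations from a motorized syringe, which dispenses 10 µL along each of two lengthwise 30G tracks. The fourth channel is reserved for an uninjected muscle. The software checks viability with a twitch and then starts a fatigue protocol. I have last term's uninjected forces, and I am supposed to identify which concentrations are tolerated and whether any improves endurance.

My main concern is that fourth channel. Every dosed muscle gets pierced twice, and the reference never does. The motor controls delivery, but the needle still travels through the tissue. Going by its diameter, I would guess a trivial loss. In fact I should expect nearly a third of maximal specific force to disappear from the passes alone, which could make all three concentrations look toxic.

First, I will pencil in vehicle force at 70% of last term's mean. That is a provisional figure with little evidence behind it, meant for acute work on muscles like these.

Second, I will pilot untreated, needle-only and vehicle muscles, keeping the time from dissection to testing equal. Needle-only against untreated tells me what piercing costs, and vehicle against needle-only tells me what fluid adds. I expect normal untreated force and little separation between the other two. A clearly weaker vehicle group would send me back to the solution and dispensed volume. My measured vehicle-to-untreated ratio then replaces the 70%.

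Third, I will lock the track count, length and direction, and include vehicle in every run as the comparator for each dose. If the muscles are too weak, I will try shortening or dropping a track before turning down the pump, since 20 µL of saline should cost nothing detectable.

Fourth, I will add a 150 Hz tetanus to the viability check. A twitch can pass a damaged muscle, and so can 60 Hz.

Fifth, I will score endurance as final force divided by the same muscle's baseline, taken after injection.

Finally, I will plot absolute specific force next to those fractions. A dose might improve retention while leaving the muscle weaker than an untouched one. Nor will I reject a dose merely for giving about 60% of uninjected force, as tolerated solutions can land there.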